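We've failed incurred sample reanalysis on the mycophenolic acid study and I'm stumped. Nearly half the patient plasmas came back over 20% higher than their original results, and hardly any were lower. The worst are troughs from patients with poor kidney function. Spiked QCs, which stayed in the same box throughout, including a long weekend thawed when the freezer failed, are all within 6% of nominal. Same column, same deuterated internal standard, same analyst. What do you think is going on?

Most likely, glucuronide metabolites hydrolyzed back to mycophenolic acid during the thaw. The acyl glucuronide is particularly labile, and the phenolic glucuronide is so abundant that slight hydrolysis matters. Both accumulate in renal impairment, and troughs have little parent drug to mask the gain. QCs spiked only with parent would miss this entirely.

To confirm, spike blank plasma with each glucuronide separately at renal patient concentrations, recreate the weekend, and measure parent against time zero and frozen controls. Any patient aliquots stored in another freezer should match their original results.

A less likely cause is glucuronide fragmenting in the source and now coeluting with parent as the column ages. Compare retention times between runs and monitor the glucuronide transition. If they overlap, adjust the gradient.

If the thaw is responsible, your original results are probably sound, provided they predate it. Document the investigation, repeat the reanalysis on unaffected aliquots, and flag anything first measured afterward as unreliable. Without backups, support the originals with the stability experiment and newly collected incurred samples.

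For future samples, separate plasma promptly on ice, acidify to about pH 3 to 4 using a validated procedure, and split it between two freezers at −80 °C. Include a low parent, high glucuronide QC in each box.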